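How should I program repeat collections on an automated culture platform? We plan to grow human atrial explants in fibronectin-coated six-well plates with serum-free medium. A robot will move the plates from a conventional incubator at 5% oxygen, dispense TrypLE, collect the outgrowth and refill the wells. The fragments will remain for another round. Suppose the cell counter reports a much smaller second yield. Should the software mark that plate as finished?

Don't let a low count retire the plate automatically. Serum-free human atrial explants on fibronectin in an isolator give very little after the first enzymatic harvest, yet cells can still be emerging. In that setting, reapplying fibronectin gives a robust second harvest.

Your platform may not have the problem, since serum-free heart explants in conventional incubators can yield well over repeated harvests, apparently without recoating. Start with your refill program and keep it if the counts hold.

If they fall, have the software flag the plate for inspection. Aggregates or bare plastic are reasons to suspect adhesion before discarding tissue. Then test recoating by distributing the next specimen equally among replicate wells. After the first collection, have the robot dispense 10 µg/mL fibronectin in saline into half of them, wait 30 minutes, aspirate and add complete serum-free medium. The remaining wells get just the usual refill. Harvest both sets after the same interval and compare viable counts.

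If the recoated wells do better, write that step into the program.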